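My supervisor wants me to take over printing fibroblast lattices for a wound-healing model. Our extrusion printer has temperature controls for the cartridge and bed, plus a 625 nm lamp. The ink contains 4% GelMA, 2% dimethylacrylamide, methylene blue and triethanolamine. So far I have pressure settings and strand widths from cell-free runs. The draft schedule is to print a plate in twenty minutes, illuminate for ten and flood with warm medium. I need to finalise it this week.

What matters is how warm the cells are while dimethylacrylamide surrounds them. That period extends beyond printing, since ten minutes of light may leave the majority unconsumed. The monomer is much less damaging in the cold, probably because uptake slows. Even a faster print would end with a warm flood around monomer-filled strands.

I'll therefore print, crosslink and rinse at 4 °C, adding newly harvested cells to ink that has already cooled. Each lattice gets two cold ten-minute soaks, at roughly 3 mL for every 50 µL of ink. It reaches 37 °C only after a further medium change.

Cold GelMA will be harder to extrude. Dropping to 3% would ease the pressure but slow curing, so I'll rehearse without cells and see whether a lattice withstands an hour in the incubator without melting.

Time on the cold bed might also raise stiffness. I'll hold the interval from cooling to illumination constant and measure both cold and room-temperature prints.

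Support for this protection comes from just one fibroblast line and one chemistry, so I'll compare viability in both sets immediately, the next day and after a week.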